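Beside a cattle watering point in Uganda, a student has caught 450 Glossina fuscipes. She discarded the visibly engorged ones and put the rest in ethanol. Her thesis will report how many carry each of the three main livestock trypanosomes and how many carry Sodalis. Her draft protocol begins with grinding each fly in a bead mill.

Ground whole, these flies would give an inflated prevalence, because old meals would count as infections. A flat abdomen is no safeguard. Hunger returns in about three days, whereas ingested parasite DNA reportedly lingers there for up to eight. It leaves the head within 24 hours.

Suppose one meal in 30 contains trypanosomes. Feeding every third day, about one fly in 90 swallows them daily. Accumulating eight days of such flies gives 8/90, or about 9%. Accumulating one day gives about 1%.

She should therefore detach the head with its proboscis, changing blades between flies, and column-purify only that. ITS1 PCR on this extract finds T. vivax, T. congolense and T. brucei, the last much more often than its life cycle would imply. Haemolysin PCR finds Sodalis in the same DNA. A tsetse PCR confirms that negative extracts are usable.

Her figures will approximate infection, omitting midgut-only cases and proving nothing about transmission. Because the timings are provisional, she should compare some abdomens, whose additional positives could be leftovers or immature infections.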